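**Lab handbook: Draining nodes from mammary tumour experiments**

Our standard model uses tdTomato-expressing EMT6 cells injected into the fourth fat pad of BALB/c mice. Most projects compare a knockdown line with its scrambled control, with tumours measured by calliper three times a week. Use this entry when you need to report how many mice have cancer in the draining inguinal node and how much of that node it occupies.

1. **Take each node when its primary tumour reaches the agreed size.** Log tumour weight and days elapsed. A shared harvest date mixes up growth with dissemination.
2. **Fix, freeze and section at three or more well-spaced depths.** Deposits are focal, so cover the whole node when small ones matter.
3. **Image CD21/35, IgD, DAPI and native tdTomato together. Never skip this step.** IgD outlines follicles, and CD21/35 reveals their follicular dendritic cells (FDCs). In immunocompetent animals, FDCs accumulate tdTomato draining from the tumour even when no cancer cell has arrived.
4. **Mask all mesh-like tdTomato on CD21/35-bright networks.** It can dominate the node's fluorescence and push the knockdown-to-control ratio towards one. CD45 exclusion and cluster rules both fail because FDCs are interconnected, CD45-negative stroma. Whole-node brightness and reporter-only flow cytometry are also unreliable.
5. **Label adjacent sections for CD169 and LYVE-1.** These identify sinus macrophages and lymphatics. Disregard puncta within macrophages, which are ingested material.
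6. **Read coded slides, accepting only whole, nucleated cells filled with tdTomato and negative for the four markers.** Use confocal z-stacks beside follicles, where signals overlap. Do not reject podoplanin-positive cells, since metastases may express it even if the cultured line does not.
7. **Classify each mouse using the cutoff written down before the experiment.** This keeps expectations out of the call. Report percentage burden by the conventional formula, 100 × summed confirmed tumour area / summed node area.
8. **Record the masked FDC area and reread positives whose signal is entirely follicular.** This shows how far scores would have been inflated and catches mistakes. Node size and germinal centres are not evidence of metastasis.
9. **Keep reference nodes from mice bearing a labelled line that rarely spreads.** They display transferred reporter, which naive nodes cannot.

Support for this procedure is limited to tdTomato in a single mammary model. Error rates and ideal spacing are unknown, so carry out step 8 for every new line.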